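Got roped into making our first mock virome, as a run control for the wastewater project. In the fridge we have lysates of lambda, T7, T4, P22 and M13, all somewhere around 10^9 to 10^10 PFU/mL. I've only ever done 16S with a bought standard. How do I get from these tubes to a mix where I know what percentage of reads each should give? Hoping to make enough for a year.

Mix by genome copies, since PFU can undercount them severalfold.

- Filter each lysate (0.45 µm), treat with DNase, then extract a sample and quantify by dPCR or qPCR. Qubit appears to read T4's modified DNA about threefold low, so pooling by it would add too much.
- Expected read share is copies times genome length, divided by the mix's total. Equal copies gives roughly 57% T4, 16% lambda, 14% P22 and 13% T7, so quarter the T4 for more even reads.
- Include M13 only if your library prep captures single-stranded DNA.
- Pool in SM buffer with 15% glycerol and freeze single-use aliquots at −80 °C, making 50% extra.

Sequence three thawed aliquots through your full workflow to set the baseline for later runs. Expect some departure from theory, especially for T4. Single-stranded ligation preps recover it fairly well, tagmentation less well, and multiple displacement amplification barely at all.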